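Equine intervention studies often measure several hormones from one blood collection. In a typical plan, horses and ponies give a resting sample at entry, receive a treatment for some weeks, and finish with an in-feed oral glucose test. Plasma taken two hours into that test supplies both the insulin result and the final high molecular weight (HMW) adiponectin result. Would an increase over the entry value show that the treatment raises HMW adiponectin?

It would not, because an ineffective treatment could give the same result. Across horses and ponies, median HMW adiponectin climbs roughly 20–50% by two hours into the test, although total adiponectin does not detectably change. No fixed factor can undo this, as the change differs among animals and is absent in about a third. The comparison must be between resting values. At every visit, withhold hay and concentrates for three hours and collect the HMW sample before offering any meal. Reserve the later tube for insulin and glucose responses.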